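A measurement along one axis merges whatever coincides on it, and the expected substance gets the credit. That links two things I read today.

In mass spectra of dissolved organic matter, one symmetrical peak can conceal ions containing phosphorus or chlorine, with almost the mass of a sulfur compound. Software that ignores those elements may award sulfur the whole signal.

In milk treated with a cross-linking enzyme, whey protein peaks on a chromatogram can hold steady while the unmodified proteins dwindle. Cross-linked material probably leaves the column at the same moment. It takes another kind of separation, such as a gel, to expose the loss.

Now for my own job.

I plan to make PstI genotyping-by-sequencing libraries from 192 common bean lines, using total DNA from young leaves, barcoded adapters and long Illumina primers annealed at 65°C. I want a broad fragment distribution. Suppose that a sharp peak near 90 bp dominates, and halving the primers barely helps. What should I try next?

Halving the primers assumes primer dimer, a name I would have given on length alone. Any short amplicon could sit there, as unnoticed as the extra ions or milk products. Total DNA also supplies multicopy organelle genomes, so I could go on adjusting reagents while the template feeds the peak. And unlike those passive overlaps, this one competes with my library during PCR, so it needs preventing.

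The analogy can't name the source. In bean PstI libraries, though, the 90 bp product most likely comes from mitochondrial DNA, apparently through partial annealing of the primers.

So I would resuspend frozen, ground leaf in buffer with 0.5% Triton X-100 to dissolve organelle membranes, spin at 200 g for 10 minutes, and extract only the nuclear pellet. Then I would run about 24 two-step cycles of 95°C and 72°C, 20 seconds each. On a trace taken before gel selection, the peak should shrink while the broad distribution stays.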